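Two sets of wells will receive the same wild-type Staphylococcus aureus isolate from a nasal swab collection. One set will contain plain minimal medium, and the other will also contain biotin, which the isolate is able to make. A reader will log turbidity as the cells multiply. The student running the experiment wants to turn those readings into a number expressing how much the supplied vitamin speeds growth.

Exponential growth gives OD = OD₀ × exp(μt). Thus ln(blank-corrected OD) has slope μ, and doubling time is ln2/μ. The benefit is B = μ(with)/μ(without) − 1.

B exceeds zero only if making biotin restricts growth. A pathway can be costly without being limiting, and what limits growth changes with temperature. B is therefore a function of temperature. It can be undetectable at 37°C, the obvious choice, yet around 0.5 at 30°C. So use 30°C for a single run. Because results elsewhere are mixed, check this isolate below, at and above its optimum when possible.

The denominator requires truly unsupplied cells. Deplete the medium with streptavidin, wash the inoculum once and dilute to OD600 0.0001, then compare zero with 4 nM biotin. A synthesis mutant should grow only in the latter.

Solving the growth equation for time and adding the lag gives duration = lag + doubling time × log2(target OD/starting OD). Allow about 40 hours at 30°C for the slower culture, and report B with its temperature and medium.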